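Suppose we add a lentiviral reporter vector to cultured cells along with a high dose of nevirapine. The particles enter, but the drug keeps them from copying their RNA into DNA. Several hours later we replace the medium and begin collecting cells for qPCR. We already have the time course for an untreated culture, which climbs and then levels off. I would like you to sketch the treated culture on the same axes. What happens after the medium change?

Many of you drew a steep climb, because the drug binds reversibly and the particles are all waiting inside. The better prediction for the first few hours is a flat or gently rising line, shallower than the untreated culture's opening rise. Put late products further behind than early ones.

Your steep climb assumes that the drug is gone and the particles are intact. But relative synthesis goes roughly as 1/(1 + C/K), where C is the drug concentration and K is about 0.1 μM. Leave behind one hundredth of a 10 μM dose and you halve the rate. Particles also decay, so perhaps a third survive a four-hour wait. Even allowing for that decay, you are likely to predict too much DNA. The cause is unsettled, and the evidence is narrow, covering high-dose nevirapine removed from 293T cells by medium exchange. Gentler treatments or other cells may recover sooner.

So we measure. Set up untreated, pulsed and continuously treated cultures, and change the medium on all three together. The continuous culture tells you how much synthesis leaks through the block. Assay early and late cDNA at the change, every hour afterward, and once much later to distinguish delay from permanent loss.

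Next, divide everything by one untreated reference and compare the slope after removal with the initial untreated slope. If you scale each curve to its own maximum, even a feeble recovery reaches 100%.

Then vary the dose, the pulse length and the washing. If extra washes help, suspect carryover. If longer pulses deepen the deficit, suspect particle loss.

Finally, if you fit a model, examine the residuals after removal separately. Where it overshoots, try a lag or a fraction that never resumes, and test that on a schedule you did not fit. You may call the medium change a synchronized start only once you have seen cDNA resume promptly. Counting reporter-positive cells days later cannot tell you that.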